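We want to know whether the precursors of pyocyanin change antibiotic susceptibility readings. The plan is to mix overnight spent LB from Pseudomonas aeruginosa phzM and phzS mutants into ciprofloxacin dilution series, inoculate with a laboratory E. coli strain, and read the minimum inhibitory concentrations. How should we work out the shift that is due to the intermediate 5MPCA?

Subtracting the phzM reading from the phzS reading can reflect 5MPCA only if the filtrates differ in 5MPCA. In at least one P. aeruginosa strain, phzS mutants accumulate almost none in overnight LB, so a zero shift could simply mean zero dose. You therefore need a measured source. E. coli expressing phzA-G, phzM and a late-frameshifted phzS produces it. Labs' results differ, so confirm 5MPCA in whichever filtrate you use by LC-MS at m/z 239.0815. Default to that producer, grown without antibiotic, and calculate the shift against empty-vector filtrate.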